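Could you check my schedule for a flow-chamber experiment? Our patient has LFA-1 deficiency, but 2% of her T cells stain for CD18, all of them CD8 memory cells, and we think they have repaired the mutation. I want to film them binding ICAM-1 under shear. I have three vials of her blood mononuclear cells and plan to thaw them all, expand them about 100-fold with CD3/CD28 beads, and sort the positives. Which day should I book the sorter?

Book it for the day you thaw. Revertant memory cells in this disease can fail to divide with CD3/CD28 or phytohemagglutinin while deficient cells grow normally. Your expansion would then turn 2% into about 0.02%, or less if some die.

1. Thaw one vial and sort positive and negative cells without culture, using an antibody that does not block adhesion.
2. Sequence a portion of each directly, looking for a restored normal sequence or a compensating change.
3. Scale the adhesion assay down to the remaining yield, using narrow channels and scoring individual cells. Sorting removes competitors, but you cannot count on it to restore division.
4. Keep the other vials frozen for repeats. The growth failure is known from few patients, so spend a small aliquot on a division-dye assay with cell counts before attempting a line. Compare positive, negative and healthy donor CD8 memory cells.

If you need millions of patient-matched positive cells, correct the mutation in her deficient line. Questions about her natural revertants should go to the uncultured cells.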